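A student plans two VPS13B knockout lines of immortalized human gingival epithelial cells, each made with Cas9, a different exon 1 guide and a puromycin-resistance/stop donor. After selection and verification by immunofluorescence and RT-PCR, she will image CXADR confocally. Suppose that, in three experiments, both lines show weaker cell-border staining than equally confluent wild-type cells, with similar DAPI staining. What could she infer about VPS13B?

The inference depends on whether the two lines share anything besides VPS13B loss that could weaken CXADR staining. Cas9 can cut unintended sites, and a mutation affecting junctions could produce this appearance in one line. Different guides, however, have largely unrelated off-target sites. Each would have to damage a locus that changes CXADR in the same direction, in enough cells to alter the images. That coincidence is much less likely than an effect of their shared, verified target. The same reasoning makes random donor insertion or a clonal peculiarity an unlikely explanation.

Both lines also undergo puromycin selection, which the wild-type cells presumably do not. To account for the result, selection would have to leave a lasting junctional change in two separately derived populations. Resistant cells inactivate the drug, and acute stress should fade with recovery and passage, so there is little reason to expect a substantial effect.

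Finally, border staining depends on cell contact and sample preparation. Equal confluence addresses the main source of variation in contacts. Similar DAPI staining argues against gross differences in cell density or imaging, although it does not control antibody performance. An accidental staining difference would nevertheless have to affect both knockouts preferentially across three experiments, which is unlikely with parallel processing and matched settings.

She could reasonably infer that VPS13B is needed to maintain normal CXADR levels at the borders of these gingival epithelial cells. The images alone would not show whether the effect is direct, or whether it reflects altered trafficking, reduced synthesis or faster degradation. Comparing total and surface CXADR would help distinguish these, and re-expressing VPS13B would add confirmation, but the two independent knockouts already support the basic conclusion.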